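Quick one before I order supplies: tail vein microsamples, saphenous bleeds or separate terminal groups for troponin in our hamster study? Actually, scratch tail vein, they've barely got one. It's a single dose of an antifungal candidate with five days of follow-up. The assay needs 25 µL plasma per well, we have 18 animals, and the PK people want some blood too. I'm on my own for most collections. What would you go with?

I'd go with separate terminal groups. Duplicates need 50 µL of plasma, or about 120 to 150 µL of blood before PK takes any, and repeatedly getting that from a hamster's saphenous vein alone is hard work.

Assuming one dose level, use four treated and two vehicle animals at each of about 6 h, 24 h and day 5. That's exploratory, but covers early release and later injury. Bleed from the vena cava under terminal isoflurane, since cardiac puncture can raise troponin. You should get 2 mL or more, enough to share with PK, and you can fix the hearts for histology.

Saphenous bleeds are better if you need individual time courses or several dose groups. In that case, get a helper or use brief isoflurane, and keep total survival sampling within your approved limit, typically about 0.7 mL per 100 g over the study. If PK needs an early curve, add one or two small saphenous samples per animal at staggered times.

Order 23G to 25G needles, 3 mL syringes, plasma tubes, cryovials and formalin, plus capillaries for any PK microsamples. First confirm that the kit detects hamster troponin and that both assays accept the same anticoagulant. Stagger dosing by 15 to 20 minutes so you can collect, spin and freeze on time by yourself.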